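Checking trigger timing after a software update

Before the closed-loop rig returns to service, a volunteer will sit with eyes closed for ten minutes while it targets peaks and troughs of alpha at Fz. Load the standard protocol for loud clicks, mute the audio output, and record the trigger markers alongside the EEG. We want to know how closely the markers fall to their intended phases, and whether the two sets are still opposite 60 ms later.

Score this check with the ordinary zero-phase filter and Hilbert transform. When loud clicks actually play, that method shows opposite conditions as nearly in phase about 60 ms after onset, while a causal estimate keeps them apart, and both must be reported. Here the output is muted. There is no evoked response to enter the filter and no sound to disturb the rhythm, so one estimate serves at both times.

1. Find the volunteer's alpha peak in the power spectrum. The frequency varies between people, and the filter should be centered on it.
2. Mark blinks, movement and electrode pops, and drop markers near them or near the ends of the recording. Transients and edges distort the phase of neighboring samples.
3. Band-pass the continuous EEG from 0.75 to 1.25 times the peak frequency, running the filter forward and backward. The two passes cancel the phase delay, which would otherwise look like a timing error.
4. Apply the Hilbert transform and read the angle at each marker and 60 ms afterward. Use 0° for peaks and 180° for troughs, and confirm that the rig uses the same convention, since a polarity mismatch swaps the conditions.
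5. Subtract the intended phase from each angle at the marker, and average exp(i × error) within each condition. The angle of this average gives the bias, and its length gives the consistency. An arithmetic mean would mishandle angles that wrap around.
6. Compare the conditions' circular means at 60 ms. A steady 10 Hz rhythm advances about 216° in that time, so both means should move together and remain roughly opposite.
7. Log the results with the filter settings and software version, so that the next check is comparable.

If bias, consistency and separation meet the rig's tolerances, sign off the trigger timing on the zero-phase scores alone.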